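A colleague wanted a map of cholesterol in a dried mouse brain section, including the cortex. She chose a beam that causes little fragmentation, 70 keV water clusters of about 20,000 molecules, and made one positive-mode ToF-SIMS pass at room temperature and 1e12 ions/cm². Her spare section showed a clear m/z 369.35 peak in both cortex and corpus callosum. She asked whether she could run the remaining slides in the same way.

Yes, she can. Choosing a beam for gentleness goes wrong when it leads to Ar/CO2 clusters, which fragment cholesterol less than 40 keV C60 yet give fewer m/z 369 counts in a single pass over dried brain. Ar/CO2 can leave grey matter nearly blank, as can C60 in some labs. Her clusters, however, are made of water, which enhances ionisation and is the preferred starting point for grey matter. Her spare section already confirms that the cortex is visible. She should image the remaining slides with the same settings.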